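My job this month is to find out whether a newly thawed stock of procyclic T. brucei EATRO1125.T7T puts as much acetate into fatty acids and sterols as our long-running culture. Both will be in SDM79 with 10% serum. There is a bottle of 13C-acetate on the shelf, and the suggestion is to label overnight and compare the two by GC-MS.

I need to order [1-14C]acetate before anything else. These cells put it into both classes about equally, whereas carbon-13 shows up only in their sterols. Two flat fatty acid readings would tell me nothing about whether the stocks match.

Since rates vary between experiments, I will label both stocks together. Each flask gets 10^8 cells and 10 µCi in 5 ml for 16 hours, with acetate, glucose, threonine, leucine and proline all at 4 mM.

I will dry each lipid extract in two halves. One gets methanol and sulfuric acid (40:1) for an hour at 80°C, then cooling, water and hexane to collect methyl esters. The sterol half gets chloroform and methanol (2:1). After running separate thin-layer plates, I will divide band dpm by dpm per nmol of medium acetate and adjust for splitting, loading, time and cell number.

The bottle on the shelf can identify the sterols. I will log flat fatty acid enrichment as below detection and compare the stocks on their radioactive incorporation.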